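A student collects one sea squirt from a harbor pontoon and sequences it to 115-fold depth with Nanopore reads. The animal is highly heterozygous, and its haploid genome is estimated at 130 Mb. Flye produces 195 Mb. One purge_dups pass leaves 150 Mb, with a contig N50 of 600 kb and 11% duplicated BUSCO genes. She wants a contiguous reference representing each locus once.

**1. Why would further purging fall short?**

Divergent alleles made forks in the assembly graph, which both duplicated loci and interrupted contigs. Purging deletes redundant allelic contigs, called haplotigs, but leaves the interruptions.

**2. What should she do instead?**

She should use the haplotigs to filter her reads. She aligns the reads with LAST and last-split to the unpurged assembly, so both alleles compete. She discards those placed on haplotigs and gives all others, including unaligned reads, to a fresh Flye run. She repeats this until purge_dups flags no haplotigs, resetting its cutoffs each time because filtered regions fall to about half depth.

**3. Which assembly should she keep?**

She should compare every round and take the best compromise between contiguity and low BUSCO duplication, provided completeness holds. The final round need not win. Because the approach has been tried on few genomes, she should confirm a gain over her once-purged draft. She then checks for mostly full depth with unfiltered reads and polishes the resulting haplotype mosaic.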